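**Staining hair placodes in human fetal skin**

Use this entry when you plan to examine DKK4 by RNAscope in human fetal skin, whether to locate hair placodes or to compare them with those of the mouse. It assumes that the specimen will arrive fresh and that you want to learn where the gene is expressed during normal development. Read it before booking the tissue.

The usual approach is to fix the whole specimen, stain for DKK4 and adjust the assay until placodes appear. Uncultured human placodes, however, give essentially no signal, and fixing everything leaves no living tissue on which to prove the probe. Expect empty sections and work as follows.

1. Divide the specimen into three portions on arrival. You need uncultured, stimulated and vehicle pieces from the same source to interpret a negative.
2. Fix the uncultured portion promptly. This is a precaution, as loss of DKK4 in storage is unproven.
3. Place the second portion on filters in DMEM with 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2 for about 20 hours at 37°C, then fix it. This induces clear staining in week 12 scalp and provides your test of the probe.
4. Treat the third portion identically with vehicle. Week 12 scalp stains faintly even without added WNT, probably owing to culture itself, so this piece cannot stand in for native skin.
5. Co-stain for DKK4 and EDAR, and include a negative control probe. EDAR shows that placodes are present, as would FGF20 or SHH. Other mouse markers may fail: KRT17 is not enriched in human placodes, and SOX2 misses the earliest human dermal condensates.
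6. Score native expression in the uncultured portion only. Week 14 torso is blank, and other ages should be too, but look carefully at week 10–12 face and scalp, where this is less settled.
7. Do not repeat a stain because endpoint RT-PCR is positive. Skin that is blank in situ also gives a band.
8. Present all three portions beside E17 mouse back skin, using the probe for each species, so that readers see the negative with its controls.
9. If the stimulated portion stains and uncultured EDAR-positive placodes do not, the probe works. Stop optimizing and report DKK4 as below in situ detection, giving the stage and site.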